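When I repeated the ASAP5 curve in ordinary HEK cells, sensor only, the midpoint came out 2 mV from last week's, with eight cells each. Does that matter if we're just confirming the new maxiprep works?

No, a 2 mV difference doesn't matter for that purpose. With eight cells per group, it's within what you'd expect from cell-to-cell scatter, fitting uncertainty and small changes in electrode offset or temperature. The midpoint is a property of the protein, so a fresh prep of the same plasmid shouldn't move it. A poor prep is more likely to give fewer transfected cells, dim expression or unhealthy cultures.

If the membrane labelling, brightness and maximum fractional response also look much like last week's, accept the maxiprep without patching more cells. Aliquot it, store it at -20 °C, and keep both curves as your reference for the next batch.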